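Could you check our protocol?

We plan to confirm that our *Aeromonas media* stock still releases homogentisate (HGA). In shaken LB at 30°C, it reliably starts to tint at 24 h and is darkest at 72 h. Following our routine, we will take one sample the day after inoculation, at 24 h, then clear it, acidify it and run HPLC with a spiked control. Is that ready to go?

A lone sample from a changing culture made me pause, because a temporary product can be cleared before anyone looks. That requires a delay between its peak and the collection. With HGA, probably because it oxidizes, even 12 h beyond first browning can cost most of the signal while the flask is still darkening. A late blank could then condemn a good stock.

Your routine has no such delay. Your culture first colours at 24 h, and first colour is the recommended moment for a single HGA sample. Run it as written, reading at 290 nm.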